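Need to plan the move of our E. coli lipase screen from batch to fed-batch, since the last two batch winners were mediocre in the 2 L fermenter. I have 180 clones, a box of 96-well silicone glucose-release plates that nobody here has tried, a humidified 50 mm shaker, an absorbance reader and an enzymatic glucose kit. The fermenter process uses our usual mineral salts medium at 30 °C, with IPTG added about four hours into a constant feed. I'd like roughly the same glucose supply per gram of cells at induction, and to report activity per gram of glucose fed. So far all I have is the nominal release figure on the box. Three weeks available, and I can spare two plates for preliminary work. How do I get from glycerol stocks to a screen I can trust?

Measure release in your own medium first, then match the fermenter by adjusting biomass at induction.

1. In week one, run one plate cell-free at 30 °C with your intended cover, starting around 800 µL and 300 rpm for square deep wells. Include the nitrogen source, because ammonium roughly halves measurable release from the standard silicone matrix, though not from every formulation, so a buffer test or the box figure could overstate your feed. Assay separate triplicate wells at 2, 4, 8, 24 and 48 hours, since early release is often faster.

2. Divide the release rate around induction by the fermenter's specific feed rate. For example, 0.1 mg/h divided by 0.2 g/g/h requires 0.5 mg dry cells per well. Calibrate your reader against dry weight.

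3. Pilot the second plate with the parent, empty vector and both disappointing winners at three inoculum densities. Grow stocks in LB, then overnight in mineral medium with about 5 g/L glucose to even out densities. Transfer into glucose-free medium and add the fermenter's IPTG concentration at four hours. Choose the density nearest your target with undetectable glucose at induction and final pH above 6.5, adding 100 mM MOPS if needed.

4. In week two, screen in duplicate across six plates, with randomised positions, controls and cell-free wells. Match the fermenter's induction duration, and divide total activity by cell-free glucose release.

5. In week three, retest the best 15 with six replicates. Trust the screen if rankings hold and the old winners look mediocre here too.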